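A hasty reader assumes that antibody-like proteins recovered from cultured brain vessel cells must bind those cells. Many actually bind the matrix deposited around them, as testing on cell-free matrix reveals.

Similarly, milk proteins that float with mammary membranes after carbonate extraction look membrane-bound. Yet some are soluble contents left behind, possibly as aggregates or inside vesicles. In both cases, things collected together are assumed to belong together, and association is overestimated.

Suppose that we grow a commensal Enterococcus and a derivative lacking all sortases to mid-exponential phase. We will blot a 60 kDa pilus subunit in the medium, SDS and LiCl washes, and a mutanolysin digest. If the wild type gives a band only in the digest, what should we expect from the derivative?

The digest also collects by proximity.

| Recovered sample | Intended catch | Also caught |
|---|---|---|
| Cell layer | Cell binders | Matrix binders |
| Floating membranes | Membrane proteins | Soluble leftovers |
| Wall digest | Bonded protein | Tightly held protein |

Do not count on the band disappearing. Even without sortase, a subunit can stay out of the medium, resist both washes and be released by mutanolysin. Why, and how often, is unknown.

That pattern therefore establishes only tight wall association. Compare the strains in every fraction, at equal cell equivalents. Movement into the mutant's medium or washes supports sortase-dependent anchoring, even if a strong digest band persists. Identical patterns leave the question open, and call for mass spectrometry of the peptidoglycan-linked peptide.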